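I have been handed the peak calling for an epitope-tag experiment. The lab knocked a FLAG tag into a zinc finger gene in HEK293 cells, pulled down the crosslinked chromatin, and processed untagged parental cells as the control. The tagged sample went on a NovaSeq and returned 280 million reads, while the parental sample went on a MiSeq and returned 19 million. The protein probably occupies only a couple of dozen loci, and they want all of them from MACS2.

That is a fifteenfold gap. MACS2's scaling is not equivalent to subsampling, and using everything could cost me half the sites. I'll draw five random tagged subsets near control depth (`samtools view -b -s 1.08`, seeds 1 to 5) and call each against the parental sample. To test completeness, I'll call them again with `-p 0.001 --scale-to large --nomodel --extsize L`, where L is fragment length. Peaks consistently passing pairwise irreproducible discovery rate (IDR) analysis at 0.01 should match the default calls. Evidence for this loss is thin, so I'll also call the full library and compare.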